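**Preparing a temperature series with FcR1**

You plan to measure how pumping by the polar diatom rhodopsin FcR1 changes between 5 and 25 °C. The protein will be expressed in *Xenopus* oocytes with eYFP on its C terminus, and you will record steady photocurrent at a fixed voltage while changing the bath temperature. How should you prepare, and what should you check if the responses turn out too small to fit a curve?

**Check the construct first.** Attaching eYFP directly to FcR1 eliminates or severely cuts its oocyte photocurrent, and a small epitope does the same. You could mistake that loss for an unsuitable temperature. Unmodified FcR1 is a poor fallback, giving no more than a few nanoamperes in only some cells.

**What to do**

1. Remove the first 27 residues of FcR1. In their place, put residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, followed by residues 1–10 of *Coccomyxa subellipsoidea* rhodopsin. The β-subunit fragment improves delivery to the plasma membrane.

2. Insert the Kir2.1 Golgi trafficking signal ahead of eYFP, which restores current. For the best performance, use the order leader, trimmed FcR1, trafficking signal, eYFP and Kir2.1 endoplasmic reticulum export signal.

3. Make untagged and directly tagged versions with the identical leader.

4. Using one oocyte batch, inject 30 ng of cRNA per cell for each version, and include a known pump as a positive control. Incubate for two to three days with 1 µM all-trans-retinal, which the current requires.

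5. Record at a single temperature under light of about 530 nm. The insert is doing its job if its currents reproducibly exceed those of the direct fusion.

**Why does this happen?** The mechanism has not been pinned down. Weak untagged currents most likely reflect poor delivery to the cell surface. The tag probably either hinders pumping or lowers the amount at the surface further. It also remains unclear whether an ordinary linker could replace the Kir2.1 signal. The steps above are useful whichever explanation holds.

**Decision.** If all three versions are silent while the control works, check surface expression or try another assay. Keep the direct fusion only if its current is large enough to follow across your range. If it alone fails, run the temperature series with the Kir2.1 version, or the untagged one if you can do without fluorescence.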